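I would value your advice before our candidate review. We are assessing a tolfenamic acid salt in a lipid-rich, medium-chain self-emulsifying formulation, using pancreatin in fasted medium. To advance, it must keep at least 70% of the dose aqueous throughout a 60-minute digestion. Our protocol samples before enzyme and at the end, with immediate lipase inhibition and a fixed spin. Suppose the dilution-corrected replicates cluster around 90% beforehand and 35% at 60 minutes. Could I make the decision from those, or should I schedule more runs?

Compare the 60-minute result with your requirement and, on those figures, reject the candidate. It must hold 70% at all times, and 60 minutes is one of those times.

Extra sampling matters when the endpoint looks acceptable. In a lipid-rich medium-chain formulation, the decyl phenylalanine ester salt of tolfenamic acid loses aqueous drug to dense oil and some precipitate within minutes of enzyme addition, then regains most of it by an hour. A candidate behaving that way could pass at both ends while failing in between. Before approving one, you would want 5- and 15-minute samples too.

Yours would already have failed. The minimum over the hour cannot exceed the final value, so it is at most about 35%. An earlier trough would only deepen the failure, and a higher early reading would not cancel it.

Record the replicate values, their spread and the 70% criterion. Describe the result as the aqueous fraction at 60 minutes, and give that as the reason for rejection. Then put the instrument time towards your next candidate.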